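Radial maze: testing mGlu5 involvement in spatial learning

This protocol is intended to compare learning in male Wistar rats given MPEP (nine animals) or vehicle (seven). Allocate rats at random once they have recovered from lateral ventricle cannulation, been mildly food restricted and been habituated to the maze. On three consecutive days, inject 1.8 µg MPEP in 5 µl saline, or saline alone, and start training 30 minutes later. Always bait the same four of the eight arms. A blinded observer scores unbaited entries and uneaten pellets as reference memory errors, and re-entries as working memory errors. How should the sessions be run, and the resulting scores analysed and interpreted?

Both groups share surgery, injection volume and handling, so I expect those effects to cancel. Drug effects on movement, anxiety or appetite would not, especially as an uneaten pellet counts as an error. The dose is roughly 8 nmol, hundreds of times below usual systemic doses though delivered directly to the brain, so I think gross impairment is unlikely. To explain a deficit, it would have to produce visibly slower runs, fewer entries or refused pellets, all of which I can record.

Food odour or scent trails could also guide both groups and hide a difference, but cleaning and inaccessible food at every arm should make that minor.

I would run the plan as written, keeping room cues, testing time and the injection interval fixed. Each trial would start centrally and end when all four pellets are eaten or at a preset limit, such as 15 minutes. I would analyse reference and working errors separately, using count models with treatment, day and their interaction, and rat as a random effect, also reporting omissions separately. Similar starting scores followed by slower improvement under MPEP, with normal activity and eating, would support a role for mGlu5 in spatial learning. A null result after only three days would be weak evidence unless controls had clearly improved.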